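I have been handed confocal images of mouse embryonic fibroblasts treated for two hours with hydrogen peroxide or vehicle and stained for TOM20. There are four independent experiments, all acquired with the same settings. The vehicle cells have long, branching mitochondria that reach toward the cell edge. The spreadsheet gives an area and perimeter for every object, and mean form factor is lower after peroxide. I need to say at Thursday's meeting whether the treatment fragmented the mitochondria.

What does this score tell me? It is perimeter²/(4π × area), so a circle gives 1 and a long or branched outline gives much more.

Its direction becomes ambiguous when control mitochondria are already round dots. They have almost no room to score lower, and a bud or constriction during fission can push them upward. With that baseline, I would need an independent size measurement, ideally from electron microscopy, before interpreting a change.

My vehicle cells have long, branching mitochondria, though. They start well above the minimum, and cutting them into short pieces should lower the score. The usual reading applies, and these images are enough for the job.

I will check the masks against a few raw images, average form factor within each cell, and then average the cells within each experiment. That gives me four paired comparisons. If the decrease holds across them, I will report that peroxide fragmented the network and show representative fields. I will leave fission and fusion rates out of it, since these cells were fixed.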